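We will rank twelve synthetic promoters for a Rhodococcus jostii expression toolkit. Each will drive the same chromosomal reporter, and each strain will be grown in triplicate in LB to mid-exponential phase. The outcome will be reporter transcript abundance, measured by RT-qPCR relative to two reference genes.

Wet pellets of about 10 mg will receive 100 µL of 40 mg/mL lysozyme for 1 h at 37 °C, without SDS, before RNA Solo column purification. In Rhodococcus this almost invariably yields visible rRNA bands, whereas steel-bead disruption could leave most replicates without usable RNA. Because integrity varies, every extract will be run on a gel, and those with 23S:16S below 1 will be repeated as possibly degraded. Promoters will be ranked using DNase-treated extracts that pass this check and have clean controls without reverse transcriptase.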